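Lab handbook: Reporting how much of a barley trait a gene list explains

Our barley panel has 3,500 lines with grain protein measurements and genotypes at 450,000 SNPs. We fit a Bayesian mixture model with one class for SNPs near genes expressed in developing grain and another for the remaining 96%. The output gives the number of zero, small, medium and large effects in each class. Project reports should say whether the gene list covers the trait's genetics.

Models such as BayesRC can place effects outside a complete list, because weak signals are easily assigned to linked substitutes. With several thousand causal variants, this leakage can involve hundreds or thousands of effects. That range rests on cattle simulations, so barley needs its own calibration.

1. Average counts by class and component over independent chains. Agreement checks convergence, although every chain may leak equally.
2. Simulate phenotypes on our genotypes with every causal variant inside the list, matching heritability, sample size and class sizes. This step matters most, because any outside effects are then known to be misplaced.
3. Move increasing fractions of causal variants outside and refit replicates, to learn what real omissions look like.
4. Report every scenario that reproduces the observed table. An all-inside match means the counts cannot establish omissions, though the list may still be incomplete.
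5. Discount small outside effects or their variance only if simulated leakage is substantial, since they may be real.
6. Calculate enrichment as (inside count / inside SNPs) / (outside count / outside SNPs), using non-zero counts. Leakage probably makes this conservative.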